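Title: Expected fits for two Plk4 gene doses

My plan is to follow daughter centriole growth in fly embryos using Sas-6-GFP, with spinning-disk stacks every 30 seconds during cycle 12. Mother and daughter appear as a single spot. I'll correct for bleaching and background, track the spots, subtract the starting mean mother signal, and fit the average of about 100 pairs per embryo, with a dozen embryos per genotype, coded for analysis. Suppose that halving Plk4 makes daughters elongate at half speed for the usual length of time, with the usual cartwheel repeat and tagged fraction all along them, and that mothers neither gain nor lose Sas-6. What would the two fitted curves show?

Both curves would start near zero, rise and level off at about the same time. The half-dose curve would have about half the slope during growth and reach about half the final height. The fits should therefore give a halved growth rate, an unchanged growth period and a halved total incorporation of Sas-6.

The point to consider is whether the brightness of an unresolved spot really tracks daughter length. It would fail to do so if the genotypes packed different amounts of Sas-6 into each unit of length, incorporated different proportions of tagged protein, or changed the mother's signal over time. Your assumptions exclude all three. With a constant cartwheel repeat and tagged fraction, each added length brings the same amount of GFP, and integrated fluorescence counts that GFP whether or not the two centrioles are resolved. The mother contributes a constant offset, which your subtraction removes.

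The corrected signal is thus proportional to daughter length, with the same conversion factor in both genotypes under the same imaging settings. If normal daughters grow at rate v for time T, they reach vT, while half-dose daughters reach vT/2.

Averaging about 100 pairs will smooth each embryo's trace, and slight differences in timing may round its corners. Compare the fitted parameters using the dozen embryos per genotype as replicates, and plot both curves on a common intensity scale so that the twofold difference is visible.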